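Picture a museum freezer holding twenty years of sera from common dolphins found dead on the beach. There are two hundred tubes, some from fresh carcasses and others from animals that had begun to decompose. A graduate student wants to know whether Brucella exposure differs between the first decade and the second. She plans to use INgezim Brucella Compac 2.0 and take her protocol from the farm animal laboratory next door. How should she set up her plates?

Her most important move is to replace the farm laboratory's serum dilution with 1:20. Take zoo dolphins that we have good reason to call brucellosis-free, and this kit will label about one in four positive at 1:5. Even at 1:10 it labels about one in fifteen. Errors on that scale could be as large as the difference she is looking for. At 1:20 they drop away, and striped dolphins that yield Brucella in culture keep their positive result.

You might suggest 1:40 for such dirty samples. But that dilution can miss an infected dolphin, and if decay has destroyed some of the antibody, she has even less to spare.

Her animals are a different species, and her sera come from carcasses. If they behave like sera from zoo and striped dolphins, 1:20 will sort them properly too. It is the sensible default, and she should present it as a working choice backed by a few cheap precautions.

First, she grades every tube for haemolysis and decomposition, and sets aside an aliquot for retesting. Second, she combines 5 µL of serum with 95 µL of diluent and runs the kit with its controls. Third, she measures optical density at 450 nm. Fourth, she divides each sample's reading by the negative control's, subtracts that ratio from one, and multiplies by a hundred. That is percent inhibition, and she judges it against the unchanged cut-off of 40%.

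When she interprets the results, she keeps the quality grades beside them. If the older tubes are also the more degraded ones, an apparent rise in exposure could reflect preservation. Nor should she take a single negative as excluding an infection acquired shortly before death.

She should run both decades at 1:20 and report seroprevalence together with serum quality.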